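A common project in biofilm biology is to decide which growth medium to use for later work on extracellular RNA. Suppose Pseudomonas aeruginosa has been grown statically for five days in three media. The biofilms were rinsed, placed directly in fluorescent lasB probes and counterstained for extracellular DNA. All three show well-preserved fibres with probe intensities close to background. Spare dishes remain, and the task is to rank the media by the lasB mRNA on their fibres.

These biofilms went straight from rinse to probe. Matrix RNA is bound to DNA that blocks hybridisation, so the readings cannot support a ranking. Before probing the spare dishes, partly digest them with RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C. Expect 0.05–0.1 mg/mL to expose the RNA, although fibres begin fragmenting at the upper end. That range has had little testing, so titrate for each medium. Compare media at the lowest shared dose giving clear signal on continuous fibres, and report the ranking as accessible lasB.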